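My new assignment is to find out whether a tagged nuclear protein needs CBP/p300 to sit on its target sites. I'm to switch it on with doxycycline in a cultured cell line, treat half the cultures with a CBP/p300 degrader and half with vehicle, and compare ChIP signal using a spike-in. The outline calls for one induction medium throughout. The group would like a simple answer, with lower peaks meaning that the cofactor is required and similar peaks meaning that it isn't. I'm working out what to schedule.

The "similar peaks" half of that rule bothers me. One induction medium gives me equal inducer, and what I need is equal protein.

My instinct says that taking away a coactivator would lower expression, if it did anything. There is a clear counterexample, though. In 4D6 thymic epithelial cells, the inducible Aire-tail fusion Gal4DBD-CTT becomes slightly more abundant after 24 hours of either dCBP-1 or A-485. A short spell of degradation possibly does this to inducible Aire as well. I can't extend that to my line or my protein, since it might be limited to CBP/p300 binders, but I have no grounds for assuming a constant level either.

If I did have extra protein, it could conceivably make up for looser binding. That remains a hypothesis, but I couldn't exclude it, and the spike-in wouldn't help. It evens out sample recovery without adjusting for how much target the cells made.

So the first thing on my calendar is a rehearsal. I'll set up three replicates per arm at the same doxycycline dose, copying the ChIP's induction time, drug window and harvest exactly. From each I'll make a whole-cell SDS lysate and a nuclear fraction, then quantify the tag by immunoblot in the linear range against a loading control. I'll check on the same material that CBP/p300 has actually gone. If the nuclear band changes while the whole-cell band doesn't, I'll look at extraction or localisation before calling it an expression change.

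If the levels agree, the single medium stays. If they truly differ, I'll leave the vehicle arm as it is and run a doxycycline series in the degrader arm, going downwards for an excess, until the blot shows a match. Doses borrowed from another cell line won't settle that for me.

I'll book the ChIP for after the blot and use the doses it supports.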